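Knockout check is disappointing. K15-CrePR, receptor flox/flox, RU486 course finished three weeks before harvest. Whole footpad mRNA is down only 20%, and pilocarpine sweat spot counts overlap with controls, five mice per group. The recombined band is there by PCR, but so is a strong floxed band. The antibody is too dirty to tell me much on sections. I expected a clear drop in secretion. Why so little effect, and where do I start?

My best bet is mosaic deletion by K15-CrePR, leaving enough intact cells to keep glands sweating. Your assays can't establish that yet, because whole footpad is mostly untargeted tissue, which would give a strong floxed band and a small mRNA drop even after perfect deletion.

Start with an in situ probe against the floxed exon (BaseScope if it's short), plus K8 staining, on knockout and control pads. Alternatively, run exon-specific qPCR on sorted luminal cells.

1. If many luminal cells retain the transcript, deletion is incomplete. Try a second RU486 course with fresh drug, and move to K8-CreERT2 or K18-CreERT2 if it stays patchy, bearing in mind that they also delete in internal epithelia.
2. If the transcript is gone, your sweat assay may be missing a partial defect. Spot counts score active glands rather than output, so measure spot area over time at a submaximal pilocarpine dose. Five mice per group will only reveal a large effect.
3. If deletion is good and output is still normal, consider lingering protein, compensation, or a receptor that pilocarpine bypasses. Retest at six to eight weeks, and use heat or nerve stimulation if the receptor isn't muscarinic.

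Check today that your qPCR primers sit in the deleted exon, since a surviving truncated transcript could hide a good knockout.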